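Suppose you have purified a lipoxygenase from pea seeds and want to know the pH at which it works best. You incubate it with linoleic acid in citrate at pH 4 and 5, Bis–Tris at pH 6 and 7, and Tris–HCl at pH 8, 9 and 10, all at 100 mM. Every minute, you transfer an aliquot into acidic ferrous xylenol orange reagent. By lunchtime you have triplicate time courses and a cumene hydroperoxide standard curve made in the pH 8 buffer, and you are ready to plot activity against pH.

Before you draw that plot, you need seven standard curves, one for each reaction condition. You might expect the reagent's large excess of acid to erase any difference between your buffers, but the color yield still depends on the buffer and its starting pH. Even with 440 mM perchloric acid, a given amount of hydroperoxide can give about twice the signal in Tris at pH 10 as at pH 8. Your single curve would credit that extra color to the enzyme and could put the optimum in the wrong place. Tight triplicates and straight time courses won't warn you, because their points all share the bias.

Here is what you do. First, keep avoiding phosphate, which binds iron. Make fresh reagent with 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water.

Second, and this matters most, prepare a blank and standards in every buffer at every pH, from the same batches and at the same concentration as your reactions. Expect linearity up to roughly 90 µM. For dilute samples, 110 mM acid gives at least five times the sensitivity, but it is linear only to about 20–35 µM and still needs separate curves.

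Third, mix 30 µL of each standard, sample or no-enzyme control with 150 µL of reagent. Wait 15 minutes at room temperature and read at 570 nm.

Fourth, fit the linear part of each curve separately. Concentration equals sample absorbance minus control absorbance, divided by the matching slope. Only now do you calculate and compare rates.

Fifth, for absolute rates, run linoleic hydroperoxide beside the cumene standard and multiply your results by the cumene slope over the product slope.

Finally, check that a known amount of linoleic hydroperoxide reads correctly in all seven buffers. The evidence for the buffer effect is limited to cumene hydroperoxide, and its cause is unsettled, so trust the slopes you measure yourself.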